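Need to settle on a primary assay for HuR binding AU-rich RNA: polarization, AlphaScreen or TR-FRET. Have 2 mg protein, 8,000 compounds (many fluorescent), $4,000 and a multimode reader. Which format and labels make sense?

I'd choose TR-FRET, because the delayed, ratiometric read removes most compound fluorescence. Assuming your HuR is His-tagged, use terbium anti-His with a short AU-rich RNA carrying a red acceptor such as Cy5. First confirm that your reader has time-resolved optics for roughly 340 nm excitation and 620 and 665 nm emission.

Cross-titrate protein and RNA from 1 to 50 nM with about 1 nM antibody, and pick a point below saturation. Start with 10 µL in white low-volume 384-well plates, using 20 mM HEPES pH 7.4, 100 mM NaCl, 0.01% Tween and 0.05% BSA. Define background with excess unlabeled RNA and aim for Z′ above 0.5.

The screen takes 25 plates, or about 40 with development and retests, and well under 0.1 mg of protein. The budget is plausible at that volume, but get the antibody quote first. Screen at 10 µM and inspect both channels to catch quenchers.

If the optics or price rule that out, use polarization with 1 to 2 nM far-red RNA and HuR near its Kd. It's cheapest, and total intensity will flag many fluorescent compounds. It also makes a good confirmation assay. AlphaScreen comes last, given its bead costs, special optics and own chemical interferences.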